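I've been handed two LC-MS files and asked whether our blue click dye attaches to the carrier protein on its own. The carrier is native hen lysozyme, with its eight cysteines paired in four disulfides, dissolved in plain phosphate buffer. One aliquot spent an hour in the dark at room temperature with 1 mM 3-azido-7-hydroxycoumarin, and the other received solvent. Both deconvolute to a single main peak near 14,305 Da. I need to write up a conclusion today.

Does anything here react without copper? A millimolar aryl-type azide can modify a reactive free thiol within an hour, giving a sulfenamide at the azide mass minus 28.01 Da and possibly a sulfur-loss peak at −32.06 Da. With a reduced, reactive cysteine I would search for both. But every cysteine in this lysozyme is in a disulfide, and the buffer contains no reductant, so there is no thiol to attack the dye. I'll take the matching masses at face value and report no detectable covalent attachment under these conditions.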